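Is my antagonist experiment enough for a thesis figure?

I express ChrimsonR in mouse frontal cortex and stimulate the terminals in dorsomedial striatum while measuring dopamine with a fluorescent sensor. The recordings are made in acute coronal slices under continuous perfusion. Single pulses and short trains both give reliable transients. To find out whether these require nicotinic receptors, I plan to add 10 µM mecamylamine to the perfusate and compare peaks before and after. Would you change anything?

Best answer: Your plan is sound. The setting in which mecamylamine can mislead is systemic injection in a living mouse. There, even 10 mg/kg can spare dopamine evoked from cortical terminals, and the test needs an infusion at the recording site. You are perfusing slices, so a known concentration already goes straight to the tissue you measure. Go ahead with an ordinary wash-in.

1. Let each slice settle at a constant temperature and flow rate. Choose your light power and pulse patterns, and hold them fixed throughout.
2. Leave a couple of minutes between stimuli so that release can recover. Continue until you have several stable responses for each pattern.
3. Switch to solution containing 10 µM mecamylamine. Keep stimulating on the same schedule, allow for the dead volume of the tubing, and wait for the response to level off.
4. Collect as many responses in drug as you did at baseline.
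5. Interleave control slices that receive vehicle on the same timetable. They tell you how much signal is lost to bleaching and rundown.
6. Measure each peak from its prestimulus level, using the same window and scale throughout. Avoid z-scoring the two periods separately, since that can conceal a reduction.
7. Express the result as 100 × mean peak after wash-in / mean baseline peak, separately for single pulses and trains. Compare drug with vehicle, accounting for slices that came from the same mouse.

A drop beyond that in the vehicle slices supports a role for nicotinic receptors within the slice. Mecamylamine can wash out slowly, so incomplete recovery would not undermine that reading. For the figure, show example traces, the time course for both treatments and the values from each animal. State in the legend that the result applies to slices, since the size of the contribution may differ in an awake mouse.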